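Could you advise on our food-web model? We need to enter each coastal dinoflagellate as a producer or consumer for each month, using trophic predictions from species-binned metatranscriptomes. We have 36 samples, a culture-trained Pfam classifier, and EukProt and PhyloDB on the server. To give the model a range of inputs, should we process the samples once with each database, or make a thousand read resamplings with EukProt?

Use both databases. Your thousand resamplings would all descend from a single analytical decision, and a range built that way leaves out the consequences of deciding differently. Chemists meet this when classifying excited hydrocarbon rings: a calculation with healthy diagnostics can give a label that another method overturns, for reasons still unknown.

For you, that decision is the reference defining each bin. Your range would be too narrow, and the model might confidently book a grazer's biomass as a producer's.

Changing only the database can change a species' predicted mode from phototrophic all year to heterotrophic in summer. The probable reason is that genes absent from the reference look switched off. Nobody has established which database is better, or whether merging them helps, so keep them separate and match the search settings. Where calls differ, run your model both ways and label that month unresolved.

Check the agreements too. Sum transcripts per million by KEGG pathway within each bin, and compare photosynthesis and carbon fixation with digestion and autophagy. If both databases say phototroph but photosynthesis transcripts are scarce, don't enter that species as a producer on the call alone.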